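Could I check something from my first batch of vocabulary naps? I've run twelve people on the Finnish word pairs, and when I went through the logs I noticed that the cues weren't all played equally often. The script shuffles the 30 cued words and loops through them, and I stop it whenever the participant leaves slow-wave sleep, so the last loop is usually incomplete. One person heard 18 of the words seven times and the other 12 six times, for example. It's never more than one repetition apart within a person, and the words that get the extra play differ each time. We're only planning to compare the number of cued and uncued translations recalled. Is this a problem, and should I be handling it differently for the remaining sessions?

No, it isn't a problem, and you can keep all twelve participants. An incomplete last loop is normal when cueing stops as people leave slow-wave sleep. Because the order is shuffled, the extra play falls on random words, and six versus seven plays won't bias your comparison of cued and uncued recall.

Run the remaining sessions the same way. Don't finish a loop just to even the counts, since that risks waking people or cueing in the wrong stage.

Keep the logs, and in your methods report the mean and range of plays per word, noting that counts differed by at most one within each participant.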